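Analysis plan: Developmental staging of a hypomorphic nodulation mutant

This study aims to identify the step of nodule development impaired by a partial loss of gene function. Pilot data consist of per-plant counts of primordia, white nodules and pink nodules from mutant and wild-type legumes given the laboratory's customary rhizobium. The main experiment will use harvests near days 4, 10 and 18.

Both genotypes will receive the customary strain or a highly compatible one in parallel, at equal density. Replicating the pilot is insufficient, because suboptimal partners can inflate early mutant delays despite normal wild-type timing.

At each harvest, we will model each count using genotype, strain and their interaction, with the interaction as the primary test. Defects present with both strains will determine the stage assignment under these conditions. Those that vary will be labeled strain-dependent. Because prior evidence is sparse, we will assume no effect size and report confidence intervals.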